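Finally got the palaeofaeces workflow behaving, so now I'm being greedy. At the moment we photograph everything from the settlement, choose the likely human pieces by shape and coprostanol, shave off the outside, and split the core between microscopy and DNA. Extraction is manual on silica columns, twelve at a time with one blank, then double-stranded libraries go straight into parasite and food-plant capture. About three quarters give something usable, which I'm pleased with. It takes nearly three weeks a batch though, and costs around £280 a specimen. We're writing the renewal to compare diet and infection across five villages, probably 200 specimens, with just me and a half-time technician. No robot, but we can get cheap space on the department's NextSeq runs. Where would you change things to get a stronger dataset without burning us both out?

I'd add a shallow shotgun screen before capture. Your cheap NextSeq access lets you drop poor libraries before the expensive step and check the host, since shape and coprostanol can admit dogs and pigs. Screen even convincingly human pieces, or differing shares of dog droppings could mimic village differences in diet and infection.

1. Sequence dual-indexed libraries to about 2 to 5 million read pairs each. Assess host DNA (human against dog and livestock), gut microbes, damage and complexity, setting thresholds with your existing successes and failures, blanks and securely attributed specimens.
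2. Capture the good human libraries in pools of four to eight with similar target content. Compare a few against your single captures first, to check that rare taxa survive.
3. Move library preparation to plates with multichannel pipettes and bead cleanups. Keep your working extraction chemistry, increasing to 22 specimens and two blanks if that's comfortable.
4. Mix villages within every batch, so that batch effects can't mimic village differences. Sample across separate deposits to avoid repeatedly counting one person.
5. Reserve lipid analysis, adding bile acids, for uncertain hosts. It helps exclude pigs and herbivores, but dogs may still look human, so label specimens with only lipid support "producer unconfirmed". Keep microscopy for these as well as all human specimens, so preservation biases infection rates less, and report rates with and without them.

At your present success rate, 200 specimens gives about 30 per village before excluding animals, enough for only large prevalence differences, so frame the renewal around those. Pilot one batch for costings. If nearly everything passes the screen, pooling will be your main saving.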